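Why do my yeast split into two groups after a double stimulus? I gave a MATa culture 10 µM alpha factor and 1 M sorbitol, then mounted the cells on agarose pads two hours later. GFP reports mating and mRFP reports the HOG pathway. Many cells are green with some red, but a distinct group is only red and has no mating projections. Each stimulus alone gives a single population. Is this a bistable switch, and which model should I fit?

Before fitting anything, find out whether the red-only cells are alive. That mixture can kill roughly one cell in three, although either ingredient alone is tolerated. Dead yeast make no further GFP and can shine in the mRFP channel, producing a convincing false switch.

Add methylene blue to 0.01% and see whether that group turns blue. Photograph the fluorescence first so the dye cannot interfere. Also treat a strain lacking reporters and look for the same red cells.

Then redo the experiment in KCl, where you can expect death in the mid single digits as a percentage. Dissolve 1.12 g KCl per 10 mL of normal-strength synthetic complete medium, include 20 µM alpha factor, and mix 1:1 with log-phase cells. Count blue cells among several hundred with neither, either and both stimuli, because strains may vary and nobody knows why the osmolytes differ.

Analyze only the unstained cells, say what fraction you dropped, and follow them for three hours to catch late responders. Consider bistability only if living cells still split.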